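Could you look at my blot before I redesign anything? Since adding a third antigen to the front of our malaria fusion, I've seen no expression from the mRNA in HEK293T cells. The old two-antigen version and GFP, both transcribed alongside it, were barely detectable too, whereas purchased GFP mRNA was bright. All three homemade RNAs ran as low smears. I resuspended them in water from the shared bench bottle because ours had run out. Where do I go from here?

Don't redesign yet, because your RNA is almost certainly degraded. All three homemade transcripts smeared and expressed poorly, while the purchased GFP shows that the cells and transfection work. I don't have the blot image, but from your description the new construct hasn't had a fair test.

RNase in the shared water is the likeliest cause. Discard those RNAs and start with certified nuclease-free water, fresh tubes, filter tips and cleaned pipettes. The next suspect is RNase carried over from the plasmid preparation or present in a shared reagent. Proteinase K treatment followed by phenol-chloroform extraction will clean up the templates. Less likely, the transcription itself is failing because of old polymerase, nucleotides or DTT, which you would simply replace.

To tell these apart, incubate about 200 to 500 ng of purchased GFP mRNA for an hour at 37°C with the shared water, fresh water or your template DNA, then run them side by side. Whichever addition destroys the band contains RNase. If even the fresh water sample smears, check the gel buffer and loading dye. If none does, transcribe the kit's control template and examine the product before and after cleanup.

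Then remake GFP alone, from a template confirmed to be a single linear band. Heat the RNA in formamide loading dye at 70°C for five to ten minutes and look for a sharp band of the right size. Once you have that, remake both fusions and store single use aliquots at minus 80°C. If intact homemade GFP is still dim, check capping, the poly(A) tail and double-stranded RNA contamination.

For the repeat, transfect about 500 ng per well of a 24-well plate, include both GFP controls, and harvest at around 24 hours. Blot both lysate and medium with an antibody that recognizes both fusions. Only if the old version works and the new one fails should you revisit the design, starting with whether the added antigen displaced a signal peptide from the N terminus.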